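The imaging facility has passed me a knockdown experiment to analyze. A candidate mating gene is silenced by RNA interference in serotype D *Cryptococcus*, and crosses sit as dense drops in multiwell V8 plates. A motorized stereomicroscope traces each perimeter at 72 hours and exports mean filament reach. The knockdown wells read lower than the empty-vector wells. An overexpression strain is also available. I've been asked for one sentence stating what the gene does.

If I simply wrote "promotes filamentation," I might state the opposite of the truth. Cells deprived of a repressor can filament by about 8 hours and nevertheless have a meager perimeter later. The response may finish early, though that explanation is unproven. Precise tracing won't help unless I change when and where the camera looks.

1. I'll put a thin film of V8 agar on slides.
2. I'll mix partners equally and pilot dilutions until interior cells are separate but the control still filaments. Every cross gets the same cell count.
3. I'll load one end and tilt to spread, then incubate at 26°C with matched light and no drying. Dense drops will run alongside. Each parent also gets its own slide, since derepressed cells can filament alone.
4. I'll schedule images for 8–9, 18 and 44 hours, shifting the first until the control shows almost nothing. This time point matters most, because starting at 24 hours could miss onset.
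5. I'll capture interior fields of similar density at 100–200× and divide filament number by microcolony number. Edges go in another column, since even on slides their advantage can fade.
6. I'll conclude repression if the knockdown starts first and has more interior filaments. A slower start with fewer supports promotion. If low late reach is all I have, I'll report it without assigning direction.
7. I'll look for the opposite behavior with overexpression and measure pheromone transcripts at 0, 3, 6, 9, 12 and 24 hours. The last sample alone could make an early response look weak.

Rescue would tie the phenotype to the gene without validating my interpretation. Basidium timing won't settle it either, as it can stay unchanged.

The case for this reversal is mostly qualitative, comes from one pleiotropic regulator, and has mixed support from other labs. I'll compare my slides with the drops before assuming it applies to this knockdown.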